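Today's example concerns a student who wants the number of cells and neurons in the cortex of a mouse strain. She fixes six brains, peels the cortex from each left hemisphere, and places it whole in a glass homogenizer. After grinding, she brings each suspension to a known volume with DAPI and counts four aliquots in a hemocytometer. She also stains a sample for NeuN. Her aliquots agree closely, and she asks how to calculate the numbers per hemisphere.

Most people would multiply the concentration of nuclei by the suspension volume, and here that is the right thing to do.

You may remember that counts of nuclei sometimes need a recovery correction. That need arises when cortex is sectioned and dissected into many small pieces before grinding. The summed pieces can then come out a quarter or more too low, probably through accumulated handling losses, and you calibrate them against the unsectioned opposite hemisphere. But each of her cortices went into the homogenizer whole. Her preparation is already the kind that would serve as the reference, and multiplying by a factor such as 1.4 would simply inflate her answer.

So we proceed as usual. First, she confirms that the suspension contains free, intact nuclei, without clumps or leftover tissue, and that it was well mixed when sampled.

Second, she divides each aliquot's count by the chamber volume she examined. In a standard hemocytometer, one large square holds 0.0001 ml, so the mean count per large square times 10,000 gives nuclei per milliliter. If she diluted the aliquot, she multiplies by that dilution too.

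Third, she averages the four concentrations and multiplies by the full suspension volume. That gives the number of cells in that cortex.

Fourth, she finds the fraction of DAPI-stained nuclei that are also positive for NeuN, and multiplies the cell total by this fraction to estimate neurons. Subtraction gives the non-neuronal cells.

Finally, she repeats the calculation for every mouse and reports the mean and spread across the six animals, since the animal is the biological replicate. She states where she drew the cortical boundaries, whether she included white matter, and that the values describe the left hemisphere. Those numbers can be reported as they stand.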